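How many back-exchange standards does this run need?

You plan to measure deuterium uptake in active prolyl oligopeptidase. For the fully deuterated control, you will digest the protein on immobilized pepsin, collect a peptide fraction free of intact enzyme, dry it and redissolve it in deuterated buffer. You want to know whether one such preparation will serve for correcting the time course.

One preparation will serve. This enzyme is reported to lose certain proline- and alanine-containing peptides when the whole protein sits in concentrated guanidine near neutral pH. A control made that way calls for tubes with and without an active-site inhibitor.

Your control starts from peptides that have already been cut and collected. No intact protein waits in denaturant, so it has no opportunity to cleave itself, aggregate or digest differently, whichever explains the loss. Deuterate the fraction at your samples' deuterium level, quench and analyze it as you do the samples, and apply the usual correction.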